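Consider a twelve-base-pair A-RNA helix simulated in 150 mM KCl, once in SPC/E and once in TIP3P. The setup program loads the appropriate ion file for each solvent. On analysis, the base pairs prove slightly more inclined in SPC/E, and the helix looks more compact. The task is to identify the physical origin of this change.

Hydration is the tempting answer, but the likely main cause is the ion file. Potassium parameterized for SPC/E contacts the major groove and phosphates more often, plausibly screening backbone repulsion. Equal concentration therefore does not guarantee equal binding. Exchange the ion parameters between the solvents, holding box size and ion numbers fixed. In all four systems, measure central inclination and count K⁺ within about 3.5 Å of RNA. If both follow the ion file, credit the ions. This check matters because the supporting evidence is narrow and water also contributes.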